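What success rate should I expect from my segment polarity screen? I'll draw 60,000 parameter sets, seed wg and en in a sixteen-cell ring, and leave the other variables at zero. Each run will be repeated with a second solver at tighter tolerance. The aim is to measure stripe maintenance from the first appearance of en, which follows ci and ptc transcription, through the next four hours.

Numerical error is the first thing people ask about, and your second solver should catch it. The yield will depend more on your resetting genes that are already running. Their recovery is a large disturbance in its own right, enough to carry a multistable system into another state and leave it there.

Your cells will briefly have WG to activate en and no CN to restrain it. Expect a low rate, plausibly below 1%, although equations and sampling ranges will shift it. Many of the apparent failures will be sets that could maintain the pattern, so the figure will understate what you want to measure.

You can expect something like six times as many successes if the early genes start at their steady levels. For every draw, take ci, CI, CN, ptc and PTC alone in one cell, with no EN or HH, and use a root finder to make all five derivatives vanish. Load that solution into the twelve cells outside the en stripes, keeping those species at zero in the other four. Run your 60,000 sets from both starts, and quote each rate with the start that produced it.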